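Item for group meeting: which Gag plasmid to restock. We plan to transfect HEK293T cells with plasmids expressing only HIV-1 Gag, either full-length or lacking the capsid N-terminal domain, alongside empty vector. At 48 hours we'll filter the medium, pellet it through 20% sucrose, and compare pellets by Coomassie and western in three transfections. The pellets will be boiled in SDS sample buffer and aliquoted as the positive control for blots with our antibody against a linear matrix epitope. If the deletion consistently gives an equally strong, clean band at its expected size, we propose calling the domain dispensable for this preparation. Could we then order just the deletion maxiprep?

What does this preparation have to do? It has to supply a protein that the matrix antibody recognises on a denaturing blot. So I only need the deletion to be made, reach the pellet and keep its epitope.

Can Gag leave cells without the capsid N-terminal domain? I expect so. Membrane binding comes from matrix. Assembly relies mainly on the capsid C-terminal domain, the spacer and nucleocapsid, and release uses p6. Those all remain. Yield could depend on the exact boundaries, but three transfections will measure that directly.

Could a strong band hide abnormal particles? Yes. Their size or lattice could differ, and some Gag could be pelleting in vesicles. Does that matter here? No, because boiling in SDS destroys those structures anyway. The claim is limited to this preparation and says nothing about normal assembly.

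Could the epitope be lost? It is linear and lies in matrix, outside the deletion. The western tests it in the very form you will use. Could the band be something else? Serum or cell proteins might mislead on Coomassie, but the empty vector lane and the predicted size shift on the western cover that.

Does the smaller size spoil the control? It should run near 40 kDa rather than 55 kDa. It will still show that transfer and detection worked, though it won't mark the position of full-length Gag. With no viral protease present, neither construct would supply mature matrix.

I see no gap between what you are testing and how you will use it. If the bands come out as described, I am confident you can call the domain dispensable for this purpose and order just the deletion maxiprep.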